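An arginine lies in the pocket with which the kinase Fes holds phosphorylated partners. Replacing it leaves the domain folded but also perturbs a surface that activates the enzyme. The mutant's inactivity possibly owes something to that surface, so it cannot prove that partner binding is required.

Likewise, yeast lacking the adhesive protein Flo11 form smooth colonies and change the expression of many genes, whereas equally smooth yeast lacking Cis3 change few. Flo11 possibly has a signalling role too. In each case, side effects may inflate the apparent importance of the targeted property.

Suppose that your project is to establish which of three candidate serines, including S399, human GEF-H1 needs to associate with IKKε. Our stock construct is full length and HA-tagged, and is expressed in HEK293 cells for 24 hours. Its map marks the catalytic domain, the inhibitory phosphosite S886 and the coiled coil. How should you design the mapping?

A serine substitution, like the pocket mutation or the yeast deletion, may be less selective than intended. Here the side effect falls on the off switch. S399A increases S886 phosphorylation and so abolishes IKKε binding, making S399 look falsely essential. Unlike a damaged surface, this side effect can be blocked with one known additional substitution.

1. Verify the numbering of S886 in your isoform.
2. Build wild type and the three alanine mutants on both the S886 and S886A backgrounds.
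3. Precipitate all eight together and blot for HA, IKKε and phospho-S886, using S886A as the phospho-antibody's negative control.
4. Normalise to HA. Compare singles with wild type and doubles with S886A.
5. Score raised phosphorylation with restored binding in the double as probable regulation. Call a serine necessary only if binding is lost on both backgrounds and misfolding is excluded.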